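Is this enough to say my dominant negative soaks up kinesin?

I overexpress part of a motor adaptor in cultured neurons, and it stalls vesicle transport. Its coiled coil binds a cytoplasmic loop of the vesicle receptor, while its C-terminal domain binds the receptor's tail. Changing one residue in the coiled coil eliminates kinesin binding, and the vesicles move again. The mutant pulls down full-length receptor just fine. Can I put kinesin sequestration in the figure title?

Your mutation sits in the same coiled coil that binds the receptor loop. It could have destroyed that contact too, and you would still see a band because the tail holds on independently.

Repeat the pull-down with full-length, tailless and loop-deleted receptor, comparing mutant and unmutated versions of the very fragment you put into neurons. The coiled coil alone may respond differently. Watch the tailless lanes most closely. If only the unmutated fragment binds there, you have lost kinesin and loop binding together, and either loss or both could explain the recovery.

Next, disable the fragment's tail-binding site to see whether that contact matters for stalling, and look for truncations that stall vesicles without binding kinesin. If loop-deleted receptor still supports transport, ask whether it resists the fragment. Also follow an unrelated cargo of the same kinesin, which should suffer if the motor is being depleted.

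Blame kinesin loss only if each receptor contact holds up alone. Until then, title the figure "Transport inhibition depends on a coiled-coil residue."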